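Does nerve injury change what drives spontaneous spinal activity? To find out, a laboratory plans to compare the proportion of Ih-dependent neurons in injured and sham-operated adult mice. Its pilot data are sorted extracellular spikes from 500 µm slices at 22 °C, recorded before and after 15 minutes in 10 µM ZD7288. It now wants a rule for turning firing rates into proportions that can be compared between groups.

Begin with what the drug changes. If I(t) is the Ih available after exposure time t, the blocked fraction is B(t) = 1 − I(t)/I(baseline).

Suppose, as a simplification, that a dependent neuron falls quiet once B exceeds some threshold particular to that cell. Then the observed inhibited fraction equals the true dependent fraction multiplied by the share of dependent cells whose thresholds have been passed. That multiplier can be assumed to approach one only when B does.

In thick, cool adult slices, getting there can take 70–90 minutes, probably partly because penetration is slow. At 15 minutes, both proportions are therefore likely to be too low. Moreover, if injury alters thresholds or drug access, the multipliers differ, which can create or conceal a group difference. Firing cannot reveal B, since a cell below its threshold may keep spiking steadily. The procedure follows from this.

1. Measure B in a few voltage-clamped neurons from each group, matching recording depth, temperature and flow. Obtain I as steady-state minus instantaneous current during 1.5-second steps from about −60 to −130 mV.
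2. Choose an exposure at which both curves have flattened near one. Lacking curves, start with 90 minutes, a provisional value based on little data.
3. Separate intrinsic firing from input by following a 10-minute baseline with 30 minutes of 5 µM NBQX and 20 µM picrotoxin. The last five minutes supply the control rate.
4. Add 10 µM ZD7288 for the full exposure, retaining the blockers, and measure during its final five minutes.
5. Compare the proportions falling to 20% of control or less. Treat regular units separately, identifying them by an interval standard deviation over mean below 0.5, with burst onsets used for bursting cells.

The derivation assumes that only Ih block silences cells. Duration-matched vehicle recordings and waveform tracking check for rundown and lost units, but prolonged ZD7288 has other actions, so dependence remains an inference.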